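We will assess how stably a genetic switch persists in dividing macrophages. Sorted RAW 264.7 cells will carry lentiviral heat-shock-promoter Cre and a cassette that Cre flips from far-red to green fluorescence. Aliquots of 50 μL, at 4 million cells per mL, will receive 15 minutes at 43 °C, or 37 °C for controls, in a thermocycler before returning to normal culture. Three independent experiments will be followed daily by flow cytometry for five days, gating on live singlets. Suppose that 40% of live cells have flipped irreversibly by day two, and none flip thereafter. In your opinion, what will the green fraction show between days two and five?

The heat pulse produces a short burst of Cre, which rewrites the reporter DNA. Because the cassette is integrated, both daughters inherit the flipped state and keep making green protein, so division does not dilute the label. Once flipping stops, the green fraction depends essentially on whether green and non-green cells multiply and survive at different rates.

One might wonder whether lingering heat damage could distort this. It would have to hold back one colour more than the other after day two. However, flipped and unflipped cells shared the same small, evenly heated aliquot, and 15 minutes at 43 °C is a modest stress from which survivors should largely recover within a day or two. Even if the whole heated culture grew more slowly than the 37 °C control, that would reduce cell numbers while leaving the proportions intact. Cells killed by the pulse are excluded by the live gate.

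The green fraction should therefore stay at about 40% from day two through day five, with perhaps a few percentage points of scatter between measurements. With RAW 264.7 cells doubling roughly every 12 to 20 hours, that represents persistence through about four to six divisions. Flipped cells may initially retain some far-red protein, but will become more cleanly green as it decays and is diluted. Unheated controls should remain near their low background. The design is well suited to showing that the switch is stably inherited.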